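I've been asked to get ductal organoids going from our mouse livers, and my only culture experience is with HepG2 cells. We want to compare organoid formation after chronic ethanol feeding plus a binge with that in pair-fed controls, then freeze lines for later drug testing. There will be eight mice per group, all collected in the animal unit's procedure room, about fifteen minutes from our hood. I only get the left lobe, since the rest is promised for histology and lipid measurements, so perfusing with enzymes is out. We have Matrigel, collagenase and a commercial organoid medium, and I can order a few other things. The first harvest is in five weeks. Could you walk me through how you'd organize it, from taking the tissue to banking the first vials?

Ducts grow well from minced tissue, so one lobe is plenty. Order dispase, DNase I, TrypLE, Y-27632 and freezing medium now, and practice twice on spare livers.

1. Harvest matched pairs together, over several staggered days, at a fixed time after gavage (usually nine hours).
2. Weigh each lobe and transport it in ice-cold DMEM/F12.
3. Mince finely, wash and shake at 37°C in collagenase and dispase (0.125 mg/mL each) with DNase (0.1 mg/mL). Check for ducts every 20 minutes, allowing one to two hours.
4. Wash, pellet at 200 to 300 g and seed equal fragment numbers in several 30 µL Matrigel domes per mouse. Keep Matrigel on ice and prewarm the plate.
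5. Let domes set for 15 minutes at 37°C, then add medium, with 10 µM Y-27632 for three days. Feed every two to three days.
6. Count organoids per seeded fragment on day seven, blinded, treating each mouse as one replicate.
7. Split about 1:4 weekly by pipetting, before lumens darken.
8. At passage two or three, test for mycoplasma, slow-freeze fragments and transfer to liquid nitrogen. Test-thaw one vial per line.

If fragment sizes vary widely in practice runs, dissociate with TrypLE and seed equal numbers of sorted EpCAM-positive cells for a fairer comparison.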